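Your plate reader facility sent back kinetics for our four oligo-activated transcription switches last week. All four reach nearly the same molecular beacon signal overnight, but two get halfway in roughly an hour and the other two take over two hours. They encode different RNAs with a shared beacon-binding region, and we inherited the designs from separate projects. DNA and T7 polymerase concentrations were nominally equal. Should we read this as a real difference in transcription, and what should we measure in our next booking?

Not yet. The difference may be reproducible, but it could come from how quickly each RNA opens the beacon. A shared binding region can be exposed in one transcript and folded away in another, and matching overnight signals may just mean that the beacon ran out.

Check which promoter strand each activator completes, too. A nick at -12 can roughly halve the rate on the non-template strand, but costs little on the template strand.

For the next booking, I'd run these in triplicate at your usual temperature, reading every minute:

- Add each purified RNA to beacon in transcription buffer, at perhaps 100 nM RNA and 250 nM beacon. If the same two lag, suspect folding. Include a pre-annealed sample of each to establish its full signal.
- Run the switches from one master mix, quenching aliquots in EDTA at 0, 15, 30, 60 and 120 minutes for a urea gel with RNA standards. Slower accumulation of full-length RNA shows a real production difference, even if purified RNA refolds differently.
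- Compare each switch with its pre-annealed and fully duplex versions. Rescue by annealing points to slow activation, and rescue only by the full duplex points to the nick. A slow duplex with normal beacon binding implicates the transcribed sequence, especially its first few bases.

Recheck the DNA concentrations beforehand, and include no-activator wells and beacon saturated with complementary oligo. Compare calibrated early slopes rather than half-times.

If folding is responsible, move the binding region to a predicted unpaired end, or rank the switches by gel. If the slow pair have non-template nicks, try rebuilding one with the nick on the template strand.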